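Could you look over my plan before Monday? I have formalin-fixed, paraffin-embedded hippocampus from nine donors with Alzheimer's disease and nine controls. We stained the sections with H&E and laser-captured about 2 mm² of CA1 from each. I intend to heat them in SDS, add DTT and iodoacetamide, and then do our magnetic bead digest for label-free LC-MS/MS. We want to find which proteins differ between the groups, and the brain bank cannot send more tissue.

Your data will come from whatever peptides survive extraction, chemical treatment and digestion, and the dyes enter that process along with the tissue. Reducing and alkylating in an H&E lysate can leave as little as a fifth of the normal peptide amount. Eosin may react with iodoacetamide and hinder digestion, though that is unproven. Move your SP3 bead clean-up ahead of both reagents, and you can expect roughly the yield of unstained tissue. Washing afterward is no dependable rescue.

Begin with a rehearsal, since the supporting evidence is narrow. Take spare stained and unstained sections from several donors through both orders. Using a fluorometric peptide assay, calculate the stained-to-unstained yield ratio for equal tissue amounts. You want a value near one with early clean-up, comparable missed cleavages and clustering by donor. Don't judge by identifications at equal loading, which can look fine despite heavy losses.

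For the CA1 samples, extract and de-crosslink in 2% SDS with 300 mM Tris, pH 8, keeping DTT and iodoacetamide out. Give each cleared lysate 200 µg of beads and 2.5 volumes of acetonitrile, then shake for 10 minutes. Put the tubes on the magnet, discard the liquid, and rinse twice with 70% ethanol and once with acetonitrile.

Now take the beads up in 80 µL of 50 mM ammonium bicarbonate. Treat with 10 mM DTT at 50 °C for 45 minutes, let them cool, and treat with 20 mM iodoacetamide at 22 °C for 45 minutes in the dark. Add one part trypsin per fifty parts protein, leave overnight at 37 °C, and repeat the dose for another four hours.

Finally, clean the peptides, as some SDS can persist. Bring formic acid to 1% first, which helps recovery, and then acetonitrile to 95%. Allow 10 minutes for binding, rinse with acetonitrile and elute into 2% DMSO.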